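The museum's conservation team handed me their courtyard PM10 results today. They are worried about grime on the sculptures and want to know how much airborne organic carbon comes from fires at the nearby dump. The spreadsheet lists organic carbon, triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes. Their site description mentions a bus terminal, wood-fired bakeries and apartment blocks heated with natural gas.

My first thought is a chemical mass balance with the dump, buses and bakeries. Gas would contribute a sliver of carbon, and I have no compound specific to it.

But I should be asking how much of each marker it supplies. Gas emissions can be very rich in PAHs, and another source will be stretched to cover them. The extra carbon needed is roughly S_gas × F_gas/F_dump, where S is source carbon and F is the PAH-to-carbon ratio. If F_gas is much larger than F_dump, a sliver becomes a large addition. Triphenylbenzene won't pin the dump in place, because the fit can accept a miss on it to match several other compounds.

So gas goes in my base model. I'll then remove it, change nothing else, and compare all contributions and the triphenylbenzene residual. The dump could gain something like half, though support for that figure is thin and my courtyard may differ. I won't be reassured by a steady R² or a smaller unassigned remainder. Those apartments burn gas, and the conservators' number should allow for it.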